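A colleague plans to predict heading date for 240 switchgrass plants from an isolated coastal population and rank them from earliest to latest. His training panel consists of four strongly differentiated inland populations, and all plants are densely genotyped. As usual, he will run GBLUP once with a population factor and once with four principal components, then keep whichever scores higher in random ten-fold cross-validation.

The plan needs a third model and a different split. Both proposed models can spoil the ordering within a distinct switchgrass population that contributes no training records. Expect the factor to lower the prediction-phenotype correlation by roughly 0.05. The components are usually close to harmless, but their occasional losses reach 0.4. His random folds will produce a near tie, since each test plant's population remains in training.

He should add a model whose only fixed effect is the intercept and treat it as the default. It gives up no more than about 0.02. Heading dates should be corrected for design with population differences left intact, and the relationship matrix should include the coastal plants.

Not every lab gets the same result, so he should train on three inland populations and score within the fourth, rotating through all four. He should compare the models on the same plants with paired intervals, noting the worst loss alongside the mean. I recommend ranking the coastal plants with the intercept-only model unless another beats it consistently.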